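A geneticist whose PCR assay reports three copies of a gene on every repeat will naturally believe that there are three. Yet a sequence variant beneath a primer can silence a fourth copy every time. The answer is tidy, reproducible and too low, as assays aimed at other sites reveal.

Any count that relies on molecular recognition leaves out whatever goes unrecognised, and repeating it repeats the omission.

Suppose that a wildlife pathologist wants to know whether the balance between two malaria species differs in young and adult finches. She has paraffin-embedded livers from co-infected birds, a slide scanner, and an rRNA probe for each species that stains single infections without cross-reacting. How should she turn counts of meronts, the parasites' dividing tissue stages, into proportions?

Her probes, like the primers, must bind before anything is counted, and an unstained meront is her silent gene copy. Limited evidence shows that such probes can miss parasites in mixed infections despite passing those controls, perhaps because rRNA folding hides the target. Dividing by the summed counts would favour the more visible species, and could create or conceal an age difference.

She too needs a second target: a genus-wide probe, applied to a section cut between the two species sections. Because the shortfall comes and goes, every liver needs one. She should count matching regions, divide each species' density by the genus density, and report what is left as unassigned, without sharing it out between the species.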